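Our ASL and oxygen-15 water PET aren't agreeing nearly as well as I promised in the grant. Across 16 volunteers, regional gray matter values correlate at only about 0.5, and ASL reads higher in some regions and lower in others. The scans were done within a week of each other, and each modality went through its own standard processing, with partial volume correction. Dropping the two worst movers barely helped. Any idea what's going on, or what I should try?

My best bet is arterial transit time, especially if your ASL is single-delay. Late arrival lowers watershed and posterior values, while label lingering in arteries inflates the insula and cingulate. Map the average ASL minus PET difference after normalizing each to its global mean. If it follows that pattern, fit transit time with multi-delay data, or try a delay of 2 to 2.5 seconds in a few volunteers.

Next is mismatched processing, since different partial volume corrections create regional biases. Check this first, as it's quick: turn both off, match effective resolution and use identical regions. If agreement improves, reapply one shared correction. If ASL still reads high beside sulci and ventricles, try adding a CSF term to its correction, since gray/white models credit label in CSF to gray matter.

Day-to-day physiology mostly shifts global flow, so suspect it if normalization alone helps. A correlation of 0.5 isn't unusual, and gray matter's narrow range limits it, so report Bland-Altman limits too.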